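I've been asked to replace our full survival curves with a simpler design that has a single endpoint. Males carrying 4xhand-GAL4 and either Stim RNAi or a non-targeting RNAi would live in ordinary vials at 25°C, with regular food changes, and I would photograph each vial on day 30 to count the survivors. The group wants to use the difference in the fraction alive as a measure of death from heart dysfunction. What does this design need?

Counting once doesn't change what kills the flies. Stim knockdown with this driver blisters or tears the wings of many adults, and carrying those wings causes much of the early death in males. My day-30 photograph would lump those deaths together with any caused by the heart.

So I need to remove the wings on the day of eclosion, from controls as well as knockdowns. I'll use 20–30 males per group, keep up to ten in a vial, change the food every three days, and run three independent cohorts. Clipping removes more than half of the lifespan deficit, so I should be ready for a smaller gap at my endpoint too. Noting deaths at each transfer costs little and will capture a difference that opens later.

A gap between clipped groups still won't identify the tissue. For that I need tinC-GAL4, which spares the wings while impairing contractility more. I'll book four clipped groups, knockdown and control for each driver, and compare the fraction alive within each driver.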